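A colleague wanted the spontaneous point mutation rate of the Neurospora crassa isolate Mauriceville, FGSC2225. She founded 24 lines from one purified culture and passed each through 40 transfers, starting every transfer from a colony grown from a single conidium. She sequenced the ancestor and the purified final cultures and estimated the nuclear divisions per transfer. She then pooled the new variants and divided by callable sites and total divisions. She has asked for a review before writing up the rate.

Her pooled calculation is appropriate. The strain name deserves a moment's thought, because Mauriceville is largely deficient in repeat-induced point mutation (RIP), even with a proficient mate. In a cross, averaging its genome with the partner's gives about half the proficient sexual rate. But these lines were propagated through conidia, which are asexual spores. RIP does not operate during vegetative growth in any strain, and there is no second parental genome to separate. She can finish the analysis in the ordinary way.

1. Remove variants already present in the ancestor. Inspect any shared by several lines, since they may reflect variation in the founder or cross-contamination.
2. Apply the same depth and mapping filters to the mutations and to the sites counted as callable. Inspect intermediate allele frequencies, because a conidium can contain several nuclei.
3. Insert simulated mutations at callable sites and divide the observed count by the fraction recovered.
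4. For each line, multiply callable sites by 40 transfers and by the divisions per transfer. Add these products over the 24 lines.
5. Divide the corrected mutation total by that sum to obtain the rate per site per nuclear division.
6. Calculate a Poisson interval from the raw count and scale it in the same way. If the lines vary more than Poisson sampling allows, bootstrap over lines instead.
7. Show how the answer changes across plausible numbers of divisions per transfer.

The last step deserves the most care, since a twofold error in divisions produces a twofold error in the rate. She should also mention that strongly harmful mutations will be missed because their carriers fail to form colonies. With those routine qualifications, she can report the result as this isolate's vegetative mutation rate under her culture conditions.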